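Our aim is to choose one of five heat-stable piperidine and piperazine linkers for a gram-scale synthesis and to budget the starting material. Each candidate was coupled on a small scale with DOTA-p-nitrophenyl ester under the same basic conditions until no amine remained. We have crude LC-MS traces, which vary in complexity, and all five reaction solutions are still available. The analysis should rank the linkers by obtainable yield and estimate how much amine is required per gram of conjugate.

The usual approach ranks candidates by crude product area or immediate isolated yield, but this counts recoverable conjugate as loss and could favor the wrong linker. Some conjugate may carry one to three heat-labile p-nitrophenyl groups on its chelator, each adding 121.02 to the mass. We will screen for these species and stir affected solutions, still basic and unconcentrated, at 70 °C for 3 hours. After LC-MS confirms their conversion into product, we will purify by HPLC. Only those isolated yields will determine the ranking and the amine budget.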